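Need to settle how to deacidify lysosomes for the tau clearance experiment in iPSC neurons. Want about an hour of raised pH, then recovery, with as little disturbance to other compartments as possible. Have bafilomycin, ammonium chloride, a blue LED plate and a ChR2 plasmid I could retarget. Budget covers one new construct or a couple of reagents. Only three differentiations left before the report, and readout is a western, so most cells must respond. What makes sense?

Use ammonium chloride. It reaches every cell, acts within minutes and washes out quickly, which suits both your pulse and your western. Start with 10 mM for an hour in conditioned medium at pH 7.4, wash twice, and return to saved conditioned medium. Give controls the same changes.

The compromise is selectivity, because it also neutralises endosomes, the Golgi and synaptic vesicles, and briefly shifts cytosolic pH. Bafilomycin is no more selective and reverses poorly, so keep it as a positive control at 100 nM. Don't retarget your ChR2, since it can make lysosomes more acidic while the V-ATPase is running. The chloride pump lyso-NpHR3.0 is the better optical option, but needs yellow light, lentiviral delivery, targeting checks and proof that it holds pH up in neurons for an hour without light damage. I wouldn't stake three differentiations on that.

Spend the money on LysoSensor Yellow/Blue dextran to measure pH and Magic Red to check cathepsin B recovery. In spare wells from the first differentiation, compare 5, 10 and 20 mM, and take the lowest dose that raises pH and recovers within an hour of washout.

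Collect lysates before treatment, at the end of the pulse, and 6 and 24 hours later. Tau turns over slowly, so one hour may barely change its total level. Blot LC3-II and p62 alongside, and include a continuously treated well in that first round to see whether your tau readout can move at all.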